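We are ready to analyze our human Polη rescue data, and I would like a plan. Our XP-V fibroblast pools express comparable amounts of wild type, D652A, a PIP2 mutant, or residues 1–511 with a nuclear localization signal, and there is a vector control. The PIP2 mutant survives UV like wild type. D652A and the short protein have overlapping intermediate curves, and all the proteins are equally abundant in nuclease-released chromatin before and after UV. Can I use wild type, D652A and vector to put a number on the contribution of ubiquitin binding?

Yes, go ahead with that comparison. It becomes misleading when a UBZ point mutant accumulates poorly on chromatin and rescues worse than a protein missing the whole domain, because part of its defect then comes from something besides lost binding. Your D652A reaches chromatin normally and matches the truncation, so there is no extra defect to separate out. The PIP2 result also argues against loss of that box alone explaining the truncation's curve.

1. Within each experiment, subtract the assay background and express viability relative to unirradiated cells of the same pool. If you used caffeine, those reference cells should have received it too.

2. Fit the dose responses with the same model throughout, and read off D37, the UV dose at which 37% survive. Make sure that it falls inside the range you tested.

3. Confirm that wild type and vector are well separated, since their difference is your denominator.

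4. Compute (D37 of wild type − D37 of D652A)/(D37 of wild type − D37 of vector) for each independent experiment. This is the fraction of rescue lost, with zero indicating wild-type protection and one indicating no benefit over vector.

5. Average those fractions and give a confidence interval, counting independent experiments as the replicates.

6. Show the truncation curve and chromatin blots you already have alongside the result, so that readers can see what supports the attribution.

You can describe the number as the share of rescue lost without ubiquitin binding in these cells under your assay conditions. It applies to ectopically expressed Polη with its PCNA-binding boxes intact, so state that in the legend. You do not need more cloning to answer this question.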